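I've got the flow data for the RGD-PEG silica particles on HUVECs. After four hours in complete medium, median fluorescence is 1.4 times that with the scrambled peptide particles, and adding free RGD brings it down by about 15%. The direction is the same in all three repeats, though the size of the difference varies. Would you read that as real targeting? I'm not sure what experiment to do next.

It suggests some targeting, but I wouldn't claim it yet. Free RGD removes about half the excess over scrambled, which is encouraging, though small differences in particle brightness or aggregation could also give 1.4-fold. Four hours in serum allows plenty of nonspecific uptake, so I'd measure binding next:

- Incubate both particles for an hour at 4 °C, comparing complete medium with serum-free medium containing 1% BSA.
- Preblock parallel wells with 10 to 50 µM cyclic RGD or an inactive analogue.
- Keep calcium and magnesium present, and detach gently beforehand, since trypsin can damage integrins.

Subtract autofluorescence and correct for particle brightness. A larger, blockable difference without serum points to masking or competition by serum proteins. If both conditions are weak, check αvβ3 expression, then increase RGD density or make its spacer clearly longer than the surrounding PEG (say 5 kDa among 3 kDa), since a dense brush of equal length may bury a sparse ligand.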